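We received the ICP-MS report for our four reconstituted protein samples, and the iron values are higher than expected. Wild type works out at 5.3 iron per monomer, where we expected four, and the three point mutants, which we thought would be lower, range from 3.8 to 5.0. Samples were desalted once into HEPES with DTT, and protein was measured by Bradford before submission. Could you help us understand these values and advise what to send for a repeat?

The likeliest explanation is leftover iron from reconstitution, compounded by error in the protein concentration. A value of 5.3 is compatible with one [4Fe-4S] cluster per monomer, but these results cannot yet show whether the mutants differ.

A single desalting step often leaves surface-bound iron and iron sulfide colloids, and ICP-MS counts both. Bradford response also varies between proteins, and a 25% underestimate alone would turn 4.0 into 5.3. That bias should be similar across your variants, so it would not explain their spread. Buffer contamination is less likely and is easily checked with a blank.

For the repeat, I would do the following:

- Working anaerobically, centrifuge each sample at about 15,000 g for ten minutes, then run size exclusion and collect the main peak, avoiding the void. A second desalting step is a fallback, although it removes colloids poorly.
- Calibrate the Bradford against amino acid analysis of wild type, and measure protein on the exact samples you submit. A280 is unreliable here because the cluster also absorbs.
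- Send all four proteins, ideally from three independent reconstitutions, in metal-free tubes. About 200 µL at 10 to 20 µM is usually ample, but confirm this with the facility and request acid digestion.
- Include column buffer, unreconstituted samples of all four proteins with matched air exposure, and a protein-free reconstitution taken through the same cleanup.

Before submitting, record UV-visible spectra. A broad band near 400 to 420 nm supports a cluster, while a raised baseline at 700 to 800 nm suggests colloids. A ferene assay before and after cleanup will quickly show whether you are removing excess iron. Measure acid-labile sulfide too, since iron well above sulfide indicates adventitious binding, although equal amounts do not exclude colloids.

If the mutants still contain about four irons afterward, that may be real. In some proteins, reconstitution can fill a site that has lost one ligand and give substantial activity, so a defect may show more clearly in the iron content and A410/A280 of freshly purified, unreconstituted samples. Compare activities too, and use EPR or Mössbauer spectroscopy to establish the cluster type. If you are testing suspected cysteine ligands, a single mutant is not a dependable cluster-free control. Should yours still resemble wild type, make double and triple substitutions, check that they fold, and look for progressive loss of cluster and activity.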